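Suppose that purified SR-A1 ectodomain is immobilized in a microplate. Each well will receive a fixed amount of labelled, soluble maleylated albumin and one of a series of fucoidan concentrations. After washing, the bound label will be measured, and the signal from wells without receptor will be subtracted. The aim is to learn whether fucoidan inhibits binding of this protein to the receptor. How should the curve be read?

Read it as an ordinary competition curve. Fucoidan needs an extra control in cellular uptake assays, because high doses increase uptake of bare PEGylated polymersomes by serum-free RAW 264.7 macrophages. There, the response of protein-coated particles must be judged against that of bare ones. This plate contains only purified receptor and soluble ligands, so there is no uptake to increase. Divide the background-corrected signal at each concentration by the corrected signal without competitor, and plot that fraction against log concentration. Report a dose-dependent decline as inhibition of binding.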